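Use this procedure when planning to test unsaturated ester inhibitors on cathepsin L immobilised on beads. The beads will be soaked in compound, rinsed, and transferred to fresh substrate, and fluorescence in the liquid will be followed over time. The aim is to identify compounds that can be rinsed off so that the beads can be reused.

1. Confirm that beads and compound tolerate 12 hours in buffer, since the comparison needs both intact.
2. Soak separate portions for 1 and 12 hours, however quickly inhibition appears. This step matters most. In solution, some of these esters suppress cathepsin L within 30 minutes and allow recovery after an hour, yet almost none after 12, probably because an irreversible adduct forms slowly. Bead-bound enzyme should be checked for the same delay.
3. Give each soak its own vehicle beads, because the enzyme weakens with age. Include known reversible and irreversible inhibitors to show how each responds to rinsing.
4. Rinse all portions identically and add substrate. Upward curvature signals returning activity, so take the final steady rate and divide it by the matching vehicle rate.
5. If recovery declines, examine a 12-hour mixture made with soluble enzyme by prolonged dialysis and mass spectrometry. A reversible aldehyde also declines, so record "irreversible" only when activity remains absent and the adduct endures.
6. Approve bead reuse only for compounds giving high, unchanged recovery after both soaks.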